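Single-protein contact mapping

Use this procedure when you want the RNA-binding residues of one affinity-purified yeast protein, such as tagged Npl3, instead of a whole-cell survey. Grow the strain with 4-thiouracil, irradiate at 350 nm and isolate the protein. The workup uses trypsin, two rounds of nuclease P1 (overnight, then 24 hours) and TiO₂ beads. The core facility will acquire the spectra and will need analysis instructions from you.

1. Above all, request +385.9916 Da as well as +306.0253 Da. A facility reasoning from P1's monophosphate products would choose only the latter, 4-thio-UMP − H₂S. In yeast, however, this workup gives more identifications with a second phosphate. It is mostly attached to the nucleotide, by a route that remains unclear.

2. Specify two missed cleavages, because trypsin leaves one or two sites uncut in most crosslinked peptides.

3. Ask for results including and excluding the larger mass, each at a 1% false discovery rate. Its benefit for your protein cannot be assumed.

4. Read the added spectra. Extra phosphate localised to a non-crosslinked serine, threonine or tyrosine indicates a crosslinked phosphopeptide.

5. Reserve material for uncertain placements. Before TiO₂, incubate it with 800 units of lambda phosphatase for 1 hour at 30°C, pH 8.0, in 2 mM MnCl₂, 2 mM DTT and 1 mM EDTA, beside a mock reaction. Persistence supports the adduct in general, though not every assignment.

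6. Save the larger mass in this protein's search settings if it brings new, well-fragmented matches. Delete it if it brings none.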